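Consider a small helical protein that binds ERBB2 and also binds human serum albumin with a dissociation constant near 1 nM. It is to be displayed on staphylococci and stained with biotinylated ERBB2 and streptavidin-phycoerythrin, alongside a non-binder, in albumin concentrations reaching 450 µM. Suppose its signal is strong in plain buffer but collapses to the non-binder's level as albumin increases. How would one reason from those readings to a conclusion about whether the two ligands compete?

Start with the direction of the change. This is a tight albumin binder whose target signal collapses, and that can be read as competition in the ordinary way. The reason follows from how the signal is made.

1. Write the measured fluorescence as F = B + S, where B is background and S comes from ERBB2 held on the cell. The non-binder supplies B, so S = F − B.

2. Work out what competition predicts. If a displayed molecule can hold either ligand but not both, its equilibrium ERBB2 occupancy is T / [T + Kt(1 + A/Ka)]. Here T and A are the free target and albumin concentrations, and Kt and Ka are their dissociation constants.

3. Insert the albumin affinity. With A at 450 µM and Ka near 1 nM, A/Ka is about 450,000. At ordinary staining concentrations of ERBB2, occupancy approaches zero and F approaches B, matching the supposed readings.

4. Ask whether albumin's other effect could give the same picture. In this type of assay, high albumin can increase S for proteins that keep binding ERBB2, while B stays put. A level or rising curve can therefore hide partial competition, and interpreting one takes an unrelated ERBB2 binder that does not bind albumin, run at every concentration. But that effect pushes the signal upward. Whatever its cause, it cannot account for a fall to background.

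5. Analyze the readings as usual. At each albumin concentration, subtract the non-binder's fluorescence, divide by the background-subtracted value in plain buffer, and plot the resulting fraction against albumin.

With that fraction falling from one to about zero, report that albumin competes with ERBB2 for binding to the protein.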